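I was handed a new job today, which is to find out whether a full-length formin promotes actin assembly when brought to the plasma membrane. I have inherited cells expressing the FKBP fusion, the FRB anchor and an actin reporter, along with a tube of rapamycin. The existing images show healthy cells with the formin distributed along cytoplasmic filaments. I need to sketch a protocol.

That filament pattern matters, because a formin stuck on actin may hardly budge with rapamycin alone. If free FKBP relocates and my fusion doesn't, I'll need to loosen it first. I'll pair 1 µM rapamycin with 500 nM latrunculin A for around 15–20 minutes so that the anchor catches whatever is released. That timing comes from just one formin, so I'll look every minute for actin nodes and membrane arrival. Then I'll quickly wash into warm medium with 1 µM rapamycin only, keeping the camera running because actin will start rebuilding within minutes.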